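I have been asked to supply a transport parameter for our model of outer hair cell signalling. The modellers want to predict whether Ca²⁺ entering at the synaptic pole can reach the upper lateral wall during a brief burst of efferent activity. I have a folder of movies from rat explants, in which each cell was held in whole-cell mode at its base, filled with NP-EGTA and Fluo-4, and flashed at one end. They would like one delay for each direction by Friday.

Their prediction will inherit any error in my speeds, so I must consider how these cells were filled. NP-EGTA binds Ca²⁺, and an attached pipette keeps replenishing it while removing native buffers. That probably makes a basal sink. My delays could be up to about threefold too long, with a directional bias the cell never had. Knowing the concentrations does not make up for that.

I need movies of unpatched cells. I will incubate explants for 40 minutes at 37°C in DMEM with 20 µM each of NP-EGTA AM and Fluo-4 AM and 250 µM sulfinpyrazone, rinse three times in L-15, and image straight away at room temperature. After flashing either pole, I will calculate (F − F₀)/F₀ against the preflash mean and fit distance against half-rise time. The slope estimates speed, and path length divided by speed gives the delay over the distances measured.

I will compare directions at matched amplitudes within each batch. Esters add some buffering too, so the modellers should check whether somewhat shorter delays change their conclusion.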